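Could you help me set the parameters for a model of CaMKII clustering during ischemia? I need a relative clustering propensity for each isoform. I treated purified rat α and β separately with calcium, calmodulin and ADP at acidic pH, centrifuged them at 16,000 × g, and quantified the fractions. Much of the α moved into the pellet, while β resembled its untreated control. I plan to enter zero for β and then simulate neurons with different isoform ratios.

Your zero comes from a 16,000 × g spin, which collects α clusters but misses most β clusters. These probably sediment slowly because they are smaller or less compact. Your model could therefore predict no clustering in cells that contain only β, simply because of a centrifuge setting. Measure that input again as follows.

1. Remove existing aggregates from both stocks at 100,000 × g for 45 min at 4 °C.
2. Give each isoform, at 0.5 µM, 5 min at room temperature with 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2 in low-salt buffer at pH 6.4. For the baseline, use pH 7.4 and EGTA, leaving out calcium, calmodulin and ADP.
3. Centrifuge equal volumes at 100,000 × g for 30 min at 4 °C. This is the essential step. The baseline tubes account for free holoenzyme that also sediments, while no adjustment to your old numbers can restore the missing clusters.
4. Run a second set at 16,000 × g, using α as the positive control. A response at both forces points to large clusters, and one confined to the higher force suggests smaller or less dense ones.
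5. Calculate pellet/(pellet + supernatant), and keep the induced value, the baseline value and their ratio. If most of the baseline protein sediments, examine the stock and try less time in the rotor.

Base the relative propensities on the high-force data, expecting β to fall above zero but below α. Vary that parameter in your simulations, because this spin is a working condition that may not recover every cluster.

Measure mixtures separately as well. Abundant α can bring β down even at low force, and the two pellet together in heteromeric holoenzymes. Only pure β gives you its intrinsic propensity.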